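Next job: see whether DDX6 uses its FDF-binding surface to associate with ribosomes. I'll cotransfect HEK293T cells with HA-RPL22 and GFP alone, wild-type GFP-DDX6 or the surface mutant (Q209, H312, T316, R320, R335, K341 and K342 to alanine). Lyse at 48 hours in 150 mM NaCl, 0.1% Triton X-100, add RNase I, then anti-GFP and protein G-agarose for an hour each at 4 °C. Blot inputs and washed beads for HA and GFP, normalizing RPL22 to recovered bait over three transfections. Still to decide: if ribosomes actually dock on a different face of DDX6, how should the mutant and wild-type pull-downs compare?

The FDF-binding site is an exposed patch on the C-terminal RecA-like domain of DDX6, used by partners such as EDC3 and LSM14A. Trimming its side chains to alanine removes those contacts while leaving the other faces available. RNase I cuts exposed mRNA, so HA-RPL22 on the beads should mainly report ribosome association that doesn't rely on a long RNA tether.

Could seven substitutions unfold the domain and cost it a distant site too? They would have to undermine its packing, but these are all polar or charged surface residues, where alanine is usually well tolerated, and the hydrophobic core is untouched. General misfolding is unlikely. Any modest difference in expression is covered by normalizing to recovered bait.

So if ribosomes dock on another face, the mutant should bring down about as much RPL22 per unit of bait as wild type. I expect a mutant to wild-type ratio near 1 across the three transfections, with both well above GFP alone. That would mean the FDF-binding surface is dispensable for the association. Go ahead with the three constructs.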